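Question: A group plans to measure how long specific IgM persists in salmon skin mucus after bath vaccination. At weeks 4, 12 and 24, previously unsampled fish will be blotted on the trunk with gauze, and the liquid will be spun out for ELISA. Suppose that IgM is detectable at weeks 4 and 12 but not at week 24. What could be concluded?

Model answer: Repeated sampling might deplete mucus or damage skin, but each fish is sampled only once.

More important is the contact between a dilute analyte and an extensive surface, which can remove molecules from solution before they are measured. Inhibitors called molecular tweezers, for example, can stick to assay beads and appear inactive although they work in solution.

Gauze similarly withholds IgM, probably by binding it. A strong early response could survive that loss while a weaker late one drops below detection. The result would support a decline, but calling it a disappearance could understate how long antibody lasts.

Using gauze throughout does not solve this. Recovery from salmon mucus depends on the pairing of protein and material: gauze preserves complement C5 but loses specific IgM, wipes do the reverse, and cotton loses both. The group should spin matched 300 µL aliquots of scraped mucus with each absorbent and with none, including weakly positive samples. They should then sample with the material giving high, steady IgM recovery, probably wipes.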